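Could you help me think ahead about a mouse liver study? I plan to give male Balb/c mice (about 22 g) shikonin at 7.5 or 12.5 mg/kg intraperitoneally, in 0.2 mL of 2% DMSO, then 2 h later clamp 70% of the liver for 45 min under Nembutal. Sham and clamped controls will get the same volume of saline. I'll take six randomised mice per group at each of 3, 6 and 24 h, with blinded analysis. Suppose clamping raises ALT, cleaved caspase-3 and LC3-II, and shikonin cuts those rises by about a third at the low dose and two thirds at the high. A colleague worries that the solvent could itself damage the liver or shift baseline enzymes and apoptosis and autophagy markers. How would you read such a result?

Start with how much solvent each mouse receives. A 0.2 mL injection of 2% DMSO contains 4 µL, or about 0.2 g/kg in a 22 g animal. Overt toxicity generally takes doses in the grams per kilogram range, so a single injection of this size is unlikely to move ALT or the tissue markers appreciably, especially beside the injury from 45 min of ischaemia.

The direction also matters. Only the shikonin groups receive DMSO, so any solvent damage would raise their injury markers and make the drug look less protective. It could not create the reductions you describe.

DMSO can scavenge radicals, so a small benefit from it is conceivable, and saline controls would not separate that out. However, both treated groups get the same amount. The step from one-third to two-thirds protection comes with more shikonin and no more solvent, so a fixed solvent effect in either direction cannot explain it. Giving the controls 2% DMSO would be an easy refinement if you haven't started, but the main conclusion does not depend on it.

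Provided the differences stand clear of the variation among your six mice per group, I would read the result as dose-dependent protection by shikonin against hepatic ischaemia-reperfusion injury, with less hepatocyte damage, less apoptotic signalling and less accumulation of the autophagosome marker LC3-II.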